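A hasty reader, seeing soil release less of its own carbon as carbon dioxide after sugar is added, concludes that decomposition has slowed. Yet nitrogen release can rise meanwhile, possibly because microbes respire the sugar while still dismantling organic matter. In general, an intervention can change how a signal arises, so that it stops tracking the process.

**Exercise**

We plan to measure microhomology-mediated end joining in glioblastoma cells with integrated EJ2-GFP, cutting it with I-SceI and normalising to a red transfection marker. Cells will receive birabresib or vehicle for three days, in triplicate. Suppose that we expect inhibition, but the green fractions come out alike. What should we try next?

**Solution**

The drug corresponds to the sugar, and fluorescence to the gas. Here, however, the danger is surplus signal. Birabresib can generate GFP without I-SceI, an unexplained effect known from one reporter line. Repair could therefore fall while the total stays level, and the red marker would not reveal it.

Repeat vehicle and drug, each with and without nuclease, at matching dose and duration. If the drug appreciably raises the no-nuclease signal, subtraction gives only a rough estimate, so move to non-replicating plasmids linearised in vitro. Pretreat for two hours, transfect, and read at 24 hours. For each treatment, divide the normalised signal from cut plasmid by that from intact plasmid, and then compare drug with vehicle.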